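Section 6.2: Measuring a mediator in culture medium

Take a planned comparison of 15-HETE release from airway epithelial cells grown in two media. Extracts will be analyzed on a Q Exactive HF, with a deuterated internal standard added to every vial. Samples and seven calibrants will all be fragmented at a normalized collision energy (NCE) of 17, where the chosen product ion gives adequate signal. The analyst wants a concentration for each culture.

Ordinary calibration is correct here. Lipid mediator spectra on the Q Exactive HF often barely change below roughly NCE 18, which matters when choosing energies for a fragmentation curve or predicting intensities from one. This assay does neither. Samples and calibrants share one setting, so whatever fragmentation occurs at 17 is already built into the calibration. Plot the calibrants' analyte-to-internal-standard peak area ratios against concentration, fit the usual calibration line, and read each sample's concentration from its own ratio.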